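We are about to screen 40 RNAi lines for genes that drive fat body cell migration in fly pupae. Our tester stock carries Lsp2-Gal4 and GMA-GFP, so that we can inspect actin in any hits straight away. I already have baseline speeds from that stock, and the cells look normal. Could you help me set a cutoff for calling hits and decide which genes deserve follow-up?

A speed measured with an actin reporter reflects the reporter as well as the cell. GMA-GFP appears to lower speed in this system, although it is established here and its images look normal. Real hits may differ by only about 15%, and sharing the reporter between groups does not guarantee that its effect cancels, since it could interact with a knockdown.

Rebuild the tester with LifeAct-GFP and nuclear mCherry before fixing a cutoff. LifeAct-GFP does not significantly alter speed with your driver, whereas Utrophin-GFP slows cells.

Because insertions may differ, compare the new tester with mCherry alone. Film roughly 20 pupae each for three hours at 16 hours after puparium formation, holding region and interval constant. Average path length over duration within pupae, using corrected nuclear tracks of at least 90 minutes. The confidence interval for tester/control − 1 should sit well inside ±15%, and confocal imaging should show normal waves.

Then set the cutoff from variation among control-hairpin pupae in that background, rank genes by fractional speed change, and retest the leaders in fresh crosses.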